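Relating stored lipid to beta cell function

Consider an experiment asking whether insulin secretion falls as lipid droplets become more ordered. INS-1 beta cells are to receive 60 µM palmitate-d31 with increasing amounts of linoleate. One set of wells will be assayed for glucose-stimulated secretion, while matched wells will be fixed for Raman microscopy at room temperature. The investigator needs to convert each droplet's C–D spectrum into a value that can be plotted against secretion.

The choice of reference material largely decides whether that value is meaningful. Ordered chains give a sharp band near 2100 cm⁻¹, disordered chains give a broader one at higher wavenumber, and a fit returns its nearest reference even when none is close.

Mixtures of palmitic acid-d31 and oleic acid illustrate the danger. They yield a graded set of spectra, yet no member of the set reproduces the droplets of fixed HeLa cells after palmitate loading. Mixtures of dioleoylphosphatidylcholine (DOPC) and dipalmitoylphosphatidylcholine-d62 (DPPC-d62) do far better, even though droplets consist chiefly of neutral lipid. DOPC/DPPC-d62 ratios between 0 and 8 encompass nearly all the spectra of those cells, and the loaded droplets resemble almost undiluted DPPC-d62.

For beta cells, this makes the phospholipids a promising candidate that needs confirming. Prepare dried spots of both pairs at ratios of 0, 1, 2, 4 and 8, and record several positions per spot at the imaging temperature. Lay fixed-cell droplet spectra from the palmitate-only and highest-linoleate wells over them. A suitable series is uniform within each spot and closely follows both treatments, apart from a small offset where the most ordered droplets peak below pure DPPC-d62.

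When the overlay supports the phospholipids, make the complete series in increments of 0.5 and collect about ten positions from each spot. Normalize between 2000 and 2300 cm⁻¹ and interpolate to obtain a continuous family of references. Fit every droplet as the sum of one reference, background and a linear baseline. The resulting ratio expresses order and should not be read as lipid composition.

Adding cholesterol or triglyceride to the standards could conceivably extend the ordered end, and is worth attempting if those droplets must be told apart. For the present question, plot secretion against the DOPC/DPPC-d62 index and tally droplets beyond the series separately as out of range.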